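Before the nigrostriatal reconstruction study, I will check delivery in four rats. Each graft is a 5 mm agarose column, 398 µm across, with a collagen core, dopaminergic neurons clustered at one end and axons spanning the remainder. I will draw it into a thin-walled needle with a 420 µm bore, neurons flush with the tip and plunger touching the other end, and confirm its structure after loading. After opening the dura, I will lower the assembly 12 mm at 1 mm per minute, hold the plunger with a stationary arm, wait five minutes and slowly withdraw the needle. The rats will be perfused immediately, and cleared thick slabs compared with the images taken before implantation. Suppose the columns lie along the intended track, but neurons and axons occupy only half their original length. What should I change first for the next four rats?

Immediate perfusion leaves too little time for inflammation or ordinary axonal degeneration to remove half a graft, so I am looking for something mechanical. Loading is cleared by the inspection in the needle. Fixation and clearing can shrink tissue, but a twofold change should be evident in the surrounding brain as well. The columns also lie where I aimed them, which argues against their being dragged back during withdrawal.

Could the plunger have crushed the whole construct? It never advances relative to the brain once the arm holds it, although friction from the retreating needle could press the column against it. A 398 µm cylinder in a 420 µm bore can shorten by only about a tenth before it fills the bore and must lose water or break. Halving the contents is much easier if they move within the agarose.

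They are quite free to do so. Agarose keeps axons in the lumen partly because cells cannot adhere to it, and the soft collagen has little grip on that wall. My neurons sit exposed at the leading end of an open needle through 12 mm of brain. Tissue pressing into the opening can push the cluster up the lumen, while the plunger supports the agarose and blocks the far end. The axons and collagen would crumple inside a correctly placed shell. Slower descent would still leave that end exposed, and a longer wait would be unlikely to straighten collapsed collagen.

This explanation predicts a cluster displaced from the deep end of the column, with buckled axons behind it. Axons that had detached and recoiled under their own tension would instead gather toward a cluster still in place. I favor compression on entry, though only moderately until I have checked the cluster positions in the slabs I already have.

My first change will be to shield the graft during descent. I will make the track with a guide cannula closed by a solid stylet, remove the stylet, and lower the loaded needle inside it, keeping everything else the same.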